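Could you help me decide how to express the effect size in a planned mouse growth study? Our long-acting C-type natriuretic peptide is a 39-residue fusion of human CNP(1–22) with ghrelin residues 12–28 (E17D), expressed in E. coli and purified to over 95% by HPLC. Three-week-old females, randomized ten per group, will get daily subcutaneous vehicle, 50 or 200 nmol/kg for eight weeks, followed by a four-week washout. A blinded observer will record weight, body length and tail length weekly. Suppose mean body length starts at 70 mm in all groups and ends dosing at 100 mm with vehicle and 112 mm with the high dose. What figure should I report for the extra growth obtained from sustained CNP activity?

Before crediting the growth to CNP, it is worth checking what the vehicle comparison assumes. That design comes from testing agents with one active component, and your fusion also contains part of a growth hormone secretagogue. However, ghrelin activates its receptor through its N-terminal residues, with an octanoyl group on serine 3. Residues 12–28 lack that whole region, and E. coli would not supply the modification anyway. The tail is therefore very unlikely to explain a meaningful share of a 12 mm difference, whereas CNP acting on growth plate NPR-B readily explains longer bones.

The other consideration is the denominator. A percentage of final size describes growth well only when starting size is negligible, and your mice already have 70 mm before treatment. Controls gain 30 mm and high-dose mice gain 42 mm, so the extra 12 mm is 40% of control growth but 12% of control final length. Both figures are correct, provided that you label them clearly.

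For extra growth, I would report that 200 nmol/kg daily increased body length gain by 12 mm, or 40% over vehicle (42 versus 30 mm in eight weeks), leaving the mice 12% longer at the end of dosing. Give the confidence interval for the 12 mm difference, and attribute the effect to the long-acting CNP analogue without any deduction for the ghrelin segment. Report the washout measurements separately, since they show how much of the advantage persists.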